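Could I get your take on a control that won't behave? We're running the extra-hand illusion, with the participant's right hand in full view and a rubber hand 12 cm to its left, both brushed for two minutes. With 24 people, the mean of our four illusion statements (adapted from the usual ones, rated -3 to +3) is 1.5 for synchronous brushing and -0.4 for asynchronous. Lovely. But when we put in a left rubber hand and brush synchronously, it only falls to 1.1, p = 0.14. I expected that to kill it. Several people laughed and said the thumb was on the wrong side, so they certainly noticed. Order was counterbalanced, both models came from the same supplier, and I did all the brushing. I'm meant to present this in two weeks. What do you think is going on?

My best bet is that your four-statement mean mixes touch with ownership. With the real hand visible, synchronous brushing can leave touch on both hands about as strong with a left rubber hand as with a right one, even though ownership falls. Averaging the two dilutes the drop. I'd consider these causes in order:

1. The touch items are propping up the score. Plot each statement by condition today, then compare right and left on ownership alone, ideally with wording that doesn't mention side. If ownership falls while touch stays high, your control is working. Check your adapted wording too, since "I felt both hands being touched" can invite a simple description of what people saw.

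2. People are rating the synchrony or what they think you expect. Look for raised control statements, if you included any, and compare those who had the left hand first with those who had it after the right. Counterbalancing spreads carryover around without removing it. The fix is a naive brusher, audio pacing and private ratings.

3. The model is being taken for their own left hand. At 12 cm left of the right hand it may sit near the midline, a plausible place for one, especially if their real left is hidden. Ask a few participants which hand it felt like, and retest with the real left in view and the cloth clearly leading to the right shoulder.

Noticing the thumb doesn't rule out an illusion, as everyone also knows the hand is rubber. Nor does p = 0.14 show that the conditions are equivalent, so report the 0.4 drop with its confidence interval.

If the items don't settle it, run eight to ten new people with right, left and 180-degree rotated right hands, all brushed synchronously. Low ownership for the rotated hand alone would point to something specific to the left model, while high ownership throughout would implicate wording or expectation.

For the talk, show the planned analysis, then the item breakdown labelled as exploratory. To claim that ownership falls more than touch, subtract each person's touch drop from their ownership drop and test that against zero. Touch may still fall a little, so don't call it unchanged without an equivalence test. You have a clear timing effect, with handedness unresolved until you split the items.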